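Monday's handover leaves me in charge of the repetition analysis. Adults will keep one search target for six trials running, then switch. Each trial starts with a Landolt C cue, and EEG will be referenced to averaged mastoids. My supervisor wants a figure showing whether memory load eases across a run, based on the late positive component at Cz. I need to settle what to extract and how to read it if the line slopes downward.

The late window is awkward to interpret when cues are object photographs, because voltage then rises with repetition even as performance improves and the storage-related contralateral delay activity falls. My cues are Landolt Cs, though. They give the usual decline in the late positive component, so conventional scoring applies.

I'll subtract a 200 ms pre-cue baseline, take mean Cz voltage at 475–700 ms, and plot presentations 1, 2, 3–4 and 5–6. I'll read the downward slope in the ordinary way, as load or anticipated effort easing across the run.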